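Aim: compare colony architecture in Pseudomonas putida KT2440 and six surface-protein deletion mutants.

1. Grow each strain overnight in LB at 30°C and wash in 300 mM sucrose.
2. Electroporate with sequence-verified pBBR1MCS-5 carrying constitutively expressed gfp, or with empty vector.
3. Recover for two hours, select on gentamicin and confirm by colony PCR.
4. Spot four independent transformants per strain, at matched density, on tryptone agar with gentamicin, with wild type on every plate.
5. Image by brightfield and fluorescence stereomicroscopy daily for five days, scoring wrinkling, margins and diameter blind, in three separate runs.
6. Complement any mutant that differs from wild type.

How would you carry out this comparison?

Colony shape here should reflect the deletion, so we need to see whether anything between the overnight culture and the image could substitute for it. The sucrose wash and electroporation may disturb surface proteins, but the cells then grow for many generations and rebuild their surfaces. A chance mutation in one transformant is unlikely to recur in all four.

Next comes the plasmid. The pBBR1 replicon works in P. putida, and gentamicin is a suitable selection for KT2440. Plasmid loss over five days could create dark sectors, but selection continues in the agar and should limit it. GFP production could slow growth, which the empty-vector colonies would reveal.

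Gentamicin itself deserves more thought, because aminoglycoside stress can influence matrix production. However, every strain carries the same resistance enzyme, and wild type shares each plate. A mutant-specific response remains conceivable, but nothing stated suggests that these deletions compromise resistance. We are making a matched comparison on one specified medium, and the shared wild type also helps account for differences in agar moisture.

Then we follow the light out of the colony. GFP needs oxygen to mature, thick wrinkles scatter its emission, and pyoverdine can add background. Those effects would matter if we converted brightness into biomass. We are instead scoring wrinkles, margins and diameter, all visible in brightfield, while the empty vector shows the native fluorescence. Daily imaging helps us distinguish delayed development from a different architecture.

Finally, an altered colony could reflect a secondary mutation or an effect on neighboring genes, and complementation addresses both. An unchanged colony would mean only that the protein is dispensable for visible architecture under these conditions.

I would carry out the comparison as planned. I am reasonably confident that the remaining risks are small and that the existing controls cover those most likely to mislead us.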